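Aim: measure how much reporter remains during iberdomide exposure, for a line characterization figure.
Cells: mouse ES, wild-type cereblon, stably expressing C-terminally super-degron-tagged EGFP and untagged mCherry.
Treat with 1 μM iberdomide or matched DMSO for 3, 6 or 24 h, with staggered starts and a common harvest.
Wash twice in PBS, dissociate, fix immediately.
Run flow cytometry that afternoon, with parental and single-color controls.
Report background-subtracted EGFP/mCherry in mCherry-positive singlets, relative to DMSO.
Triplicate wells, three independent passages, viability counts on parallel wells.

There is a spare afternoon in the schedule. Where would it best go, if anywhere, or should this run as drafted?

The only drug-free interval is the washing and dissociation, perhaps ten to fifteen minutes against a shortest exposure of three hours. For the signal to rebound, iberdomide must leave the cells, and new EGFP must be translated and then mature, which itself takes tens of minutes. Immediate fixation leaves little room for that, so the measurement should closely reflect what was present during exposure.

Drug supply looks ample too. A milliliter at 1 μM contains about 6 × 10^14 molecules, while a million cells with a million reporters each contain 10^12, and degradation does not consume the drug. Cereblon activity is more likely to be limiting. Mouse cereblon recruits many of this drug class's targets less well than the human protein, so depletion could be partial, even with an engineered degron and a potent compound. But the figure is meant to show how much remains in this particular line. Whether that is 5% or 60%, the experiment answers the question, and a humanized comparison would answer a different one.

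At the low end, residual EGFP may approach autofluorescence. The parental cells establish that floor, and the single-color controls deal with spillover. Fixation can dim the two proteins unequally, but a proportional loss cancels against DMSO samples fixed alongside them. Gating on mCherry also keeps the most depleted cells in the analysis.

ES cells can double once or twice in 24 hours, so differences in culture age could matter, except that the common harvest removes them. The mCherry ratio absorbs much of any general change in expression or cell size, and the parallel counts would reveal appreciable toxicity. Three time points may miss the steepest part of the decline, which would matter for a half-life, but none is being claimed. Three independent passages provide reasonable replication for the amounts remaining at those times.

I can't find a use for the spare afternoon that would change the figure or its interpretation. Run it as drafted.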